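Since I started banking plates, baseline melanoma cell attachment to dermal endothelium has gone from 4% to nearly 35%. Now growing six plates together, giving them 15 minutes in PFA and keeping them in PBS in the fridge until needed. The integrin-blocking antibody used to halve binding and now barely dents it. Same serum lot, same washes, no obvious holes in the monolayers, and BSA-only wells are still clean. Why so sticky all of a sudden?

The PFA step is the likeliest cause. Fixation can make endothelium much stickier, possibly through cross-linked or unmasked binding sites or leftover reactive aldehydes. Such binding may bypass integrins, which fits the failed block and clean BSA wells. The effect varies between systems, so check it in yours.

1. Compare live, freshly fixed and stored monolayers, the fixed ones with and without quenching, each with blocking antibody or isotype. High binding straight after fixing implicates PFA, while high binding only after storage means plates need a shorter shelf life.
2. Quench with 100 mM glycine in PBS for 20 minutes, wash, then block with 1% BSA for an hour. This may rescue your banked plates if free aldehydes are responsible, but it will not undo cross-linking.
3. If quenching fails to restore roughly 4% binding and 50% inhibition, return to live monolayers and bank frozen vials instead.

Keep the results from fixed plates separate from your earlier data.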